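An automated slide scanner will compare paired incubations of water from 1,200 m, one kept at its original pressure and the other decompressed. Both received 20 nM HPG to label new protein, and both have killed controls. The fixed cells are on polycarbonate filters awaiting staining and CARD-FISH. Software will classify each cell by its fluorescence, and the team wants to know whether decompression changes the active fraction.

Let a cell contain h units of HPG, detected with efficiency e. The scanner counts it when eh exceeds a margin T set by background noise, so every cell below h = T/e disappears. Pairing cannot cancel this loss, because the dimmer treatment loses more cells. Raise e with picolyl azide, which roughly doubles detections. Lower T by clicking before agarose embedding, approximately halving background, and by transferring cells to gelatine-coated slides, reducing it about threefold. Treat both arms identically, threshold against killed controls, and pilot cell and signal retention through CARD-FISH.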